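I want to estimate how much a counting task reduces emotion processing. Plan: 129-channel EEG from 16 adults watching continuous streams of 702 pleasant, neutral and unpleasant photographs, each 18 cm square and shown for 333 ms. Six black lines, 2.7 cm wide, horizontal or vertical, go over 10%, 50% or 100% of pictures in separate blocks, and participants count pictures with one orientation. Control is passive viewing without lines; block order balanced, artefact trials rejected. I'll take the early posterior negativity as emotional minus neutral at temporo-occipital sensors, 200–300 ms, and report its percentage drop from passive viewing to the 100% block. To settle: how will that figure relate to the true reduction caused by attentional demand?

Let's put the sizes on the board first. Six lines, each 2.7 cm wide, add up to 16.2 cm across an 18 cm picture. If they span the picture, they hide 90% of it, leaving 1.8 cm divided among gaps only about 3 mm wide. So we are comparing intact photographs without a task against almost completely covered photographs with a task.

How much could that matter? The early posterior negativity depends on recognising emotional content. It can tolerate modest degradation, but here we have a tenth of the image, behind a high-contrast grating, for a third of a second. We could lose much or all of the effect with nobody counting. Subtracting neutral pictures removes the common response to the bars, but cannot restore the hidden content.

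Let's try some illustrative numbers. Suppose the passive effect is 2 µV, the bars alone reduce it to 0.4 µV, and counting reduces that to 0.3 µV. We would report an 85% drop when attention caused a 25% reduction. Near that floor, weak and strong attentional effects look almost identical.

We might also worry about overlapping responses at three pictures per second. However, the rate is the same across blocks, and with emotional categories in random order, the preceding picture's contribution should largely cancel. That is minor beside the occlusion.

We should therefore expect the figure to overestimate the reduction caused by attention, probably substantially, and it could approach 100% from masking alone. To fix it, we use much thinner lines and compare counting with passive viewing of identical overlays, checking that a clear emotional effect survives passively. If 2.7 cm actually means the width of the whole six-line pattern, masking is much smaller, but we still want that matched control. With the existing design, our cleanest estimate compares the line-free pictures in the 10% and 50% blocks with passive viewing.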